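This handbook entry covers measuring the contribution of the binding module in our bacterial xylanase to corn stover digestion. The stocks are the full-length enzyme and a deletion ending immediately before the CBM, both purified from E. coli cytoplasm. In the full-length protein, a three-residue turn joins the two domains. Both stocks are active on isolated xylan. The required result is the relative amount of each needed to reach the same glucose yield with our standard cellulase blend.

A CBM deletion can exaggerate the module's value when it leaves a long glycosylated linker attached. Reports of that penalty vary, so such enzymes should be checked against an additional linker-free construct. This enzyme has only a short, unglycosylated turn, and the usual pair is sufficient.

1. Measure both melting temperatures and incubate well below the lower one, so that unfolding is not mistaken for lost binding.

2. Calculate doses in moles, because equal masses of these proteins contain different numbers of active sites.

3. Add each to the fixed blend over a range of at least a hundredfold, with replicates and closely spaced low doses. This captures the steep part of each curve.

4. Interpolate the dose giving the same glucose release at the same time. Use several targets and attach uncertainties, because nearly flat curves give imprecise doses.

5. Report deletion dose divided by full-length dose as the CBM benefit. State the substrate and solids loading, since the benefit depends on those conditions.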